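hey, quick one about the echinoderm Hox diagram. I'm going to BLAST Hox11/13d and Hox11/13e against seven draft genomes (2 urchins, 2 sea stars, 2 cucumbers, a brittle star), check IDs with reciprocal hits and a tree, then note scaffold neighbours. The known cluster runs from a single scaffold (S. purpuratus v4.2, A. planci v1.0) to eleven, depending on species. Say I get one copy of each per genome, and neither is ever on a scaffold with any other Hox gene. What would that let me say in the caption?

Between the chromosome and your diagram, a gene can get separated from its neighbours in a few ways. The first is assembly, where repeats and heterozygosity break scaffolds. If the known cluster is already in eleven pieces, a gene from its middle could easily land alone, so isolation there says little. That explanation is much weaker in S. purpuratus and A. planci, where the cluster is on one scaffold. Both genes would have to have dropped out of gaps or off the ends in two independent assemblies. That is unlikely, and long non-Hox flanks around the cluster or the two genes would largely dispose of it.

Next come the search and identification. A copy could be unassembled or collapsed into another, and similar posterior homeodomains can be confused. Your reciprocal hits and tree address identity, and one copy of each across seven genomes makes widespread hidden duplication unlikely.

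Finally, scaffolds become lines in a figure, which readers may take for chromosomes. Long-range linkage was lost at assembly, so separate scaffolds could still belong to the same chromosome. Draw them unconnected, with their ends and non-Hox neighbours marked.

You could therefore say that the genes lie outside the main cluster, resting that on the two intact examples. I'd write: "One copy each of Hox11/13d and Hox11/13e was recovered from all seven draft genomes, and neither shares a scaffold with another Hox gene. In S. purpuratus and A. planci, where the known cluster occupies a single scaffold, this indicates that both lie outside it. The fragmented assemblies are consistent with this arrangement but do not independently establish it. Chromosomal linkage is unresolved."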